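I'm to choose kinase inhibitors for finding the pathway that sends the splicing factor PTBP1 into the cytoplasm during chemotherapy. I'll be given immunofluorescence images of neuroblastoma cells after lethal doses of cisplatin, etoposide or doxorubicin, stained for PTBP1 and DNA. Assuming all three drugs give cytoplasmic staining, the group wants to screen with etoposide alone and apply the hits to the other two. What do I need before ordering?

Using one drug to stand for three assumes a common mechanism, and PTBP1 staining alone won't show that. In TNF-driven death, a nuclear protein can leave selectively in one setting and alongside its paralog in another. Whether splicing factors do this under chemotherapy is an open question, so I should look before spending the budget.

PTBP2 is a candidate comparator, provided it is detectable and nuclear in our resting cells. I'll stain for each with paralog-specific antibodies under vehicle and all three drugs, keeping the line, fixation and time points the same and sampling before rupture.

Any drug that moves PTBP1 alone qualifies for the pathway search. Where both move, I'll add an inert nuclear reporter. Losing it would suggest leaky nuclei or failed transport, while keeping it would suggest that the two factors are regulated together. Where neither moves, I'll verify drug activity and look later.

So the antibodies get ordered first. I'll screen with a drug that leaves PTBP2 nuclear, then retest the hits under each other drug that does.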